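A cell biologist who sees antithrombin stop binding to cells will naturally think that its target, a sulfate at a particular position on surface sugars, has gone. Yet most of that sulfate can remain. Antithrombin recognises it only within certain sugar arrangements, and says nothing about the others.

A carbohydrate chemist can be fooled too. An enzyme that clips terminal galactose from an ordinary standard fails on zebrafish egg chains where it sits on a second galactose. The control works, and the sample is scored negative. Both people have checked one molecular context and trusted the reagent in all of them.

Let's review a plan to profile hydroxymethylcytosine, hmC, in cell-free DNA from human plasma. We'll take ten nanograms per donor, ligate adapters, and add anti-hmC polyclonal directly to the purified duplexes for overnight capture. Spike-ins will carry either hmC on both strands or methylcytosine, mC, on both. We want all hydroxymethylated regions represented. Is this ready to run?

Look at how little that positive control represents. It is the chemist's ordinary standard, one arrangement among several. In plasma DNA, hmC can also face mC or unmodified C, and if our antibody is as selective as antithrombin, whole regions could be underreported with both controls behaving beautifully.

And such selectivity exists. On synthetic duplexes, one polyclonal takes hmC/hmC and hmC/mC but leaves nearly all hmC/C, even at high concentration. It leaves mC/mC too, so it should pass our controls. The mechanism is unknown, and for our lot and material this remains a suspicion.

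I would therefore revise the plan. Fully denature the DNA after ligation and before adding antibody, and include an IgG control. In a pilot, spike separate aliquots with otherwise identical hmC/C and hmC/mC duplexes, and capture each with and without denaturation. Unequal recovery as duplexes would expose the bias. After denaturation the two should agree, and you should confirm that before using donor samples.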